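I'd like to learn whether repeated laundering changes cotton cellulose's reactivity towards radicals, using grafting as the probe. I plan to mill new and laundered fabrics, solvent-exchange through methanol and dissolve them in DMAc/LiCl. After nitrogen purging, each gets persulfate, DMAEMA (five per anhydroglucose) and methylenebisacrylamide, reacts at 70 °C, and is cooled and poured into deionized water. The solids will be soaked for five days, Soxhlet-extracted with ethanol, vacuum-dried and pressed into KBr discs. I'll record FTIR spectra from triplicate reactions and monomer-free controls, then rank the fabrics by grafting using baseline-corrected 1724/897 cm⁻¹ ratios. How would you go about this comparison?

For the ratio to rank reactivity, the ester band at 1724 cm⁻¹ has to count chains bonded to cellulose, and the 897 cm⁻¹ band has to behave alike in both fabrics. The latter is sensitive to crystallinity, but dissolving and regenerating both samples should largely level that, provided both dissolve fully. We are therefore probing chemical changes, since fibre structure is lost. Laundering could also add carbonyls near 1724 cm⁻¹, but the monomer-free controls let us subtract those.

The harder question is what else survives the washing. Persulfate starts DMAEMA chains in solution as well as on cellulose, and methylenebisacrylamide ties those chains into a network. Water and ethanol can remove linear homopolymer, but a network threaded through cellulose only swells, however long we extract it. We could get a strong ester band with no grafting at all, and monomer-free controls would never reveal it.

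Might that background cancel between fabrics? We cannot count on it. Laundering can shorten cellulose chains, changing solution viscosity, gel formation and how much cellulose we recover on precipitation. The ratios could then differ reproducibly with no change in radical reactivity. Equally, if most of the monomer ends up as gel in both flasks, both ratios would mainly reflect the feed and hide a real difference.

I am fairly confident that the present plan risks ranking trapped polymer, so I would make two changes. First, we leave out the methylenebisacrylamide, so that ungrafted chains can be extracted. Second, for each fabric, we run a blank in which DMAEMA is polymerized separately, quenched, mixed with the dissolved cellulose and taken through the identical workup. We then rank the fabrics only on ester signal above their own blanks.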